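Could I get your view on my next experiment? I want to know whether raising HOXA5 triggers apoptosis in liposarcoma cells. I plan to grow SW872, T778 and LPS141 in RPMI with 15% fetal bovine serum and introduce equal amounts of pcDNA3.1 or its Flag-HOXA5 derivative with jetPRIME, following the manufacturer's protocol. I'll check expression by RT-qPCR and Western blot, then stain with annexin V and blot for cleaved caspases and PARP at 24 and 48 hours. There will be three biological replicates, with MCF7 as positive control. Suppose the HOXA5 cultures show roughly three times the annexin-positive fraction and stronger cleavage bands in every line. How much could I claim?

The first alternative I would consider is that transfection itself kills the cells, since both jetPRIME complexes and cytosolic plasmid DNA can cause stress and apoptosis. However, your empty-vector cultures receive the same reagent, backbone and amount of DNA. To explain your result, the HOXA5 preparation would have to be much more toxic for some unrelated reason, enough to triple the annexin-positive fraction in three lines. That is unlikely with comparably purified plasmids. Shared toxicity would raise the background in both arms and tend to shrink the ratio.

A more relevant limit is dose. The CMV promoter will probably drive HOXA5 well above its normal level. That still answers your question about raising HOXA5, but it does not establish what the endogenous protein does.

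You could claim that HOXA5 overexpression induces apoptosis, accompanied by caspase activation, in these three liposarcoma lines in culture. Annexin staining and caspase and PARP cleavage support that conclusion through separate readouts. Report the absolute percentages alongside the fold change, and collect floating cells with the attached ones. Calling the death caspase-dependent would require rescue with an inhibitor such as Z-VAD-FMK, while p53 dependence and tumour suppression in vivo would need their own experiments.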